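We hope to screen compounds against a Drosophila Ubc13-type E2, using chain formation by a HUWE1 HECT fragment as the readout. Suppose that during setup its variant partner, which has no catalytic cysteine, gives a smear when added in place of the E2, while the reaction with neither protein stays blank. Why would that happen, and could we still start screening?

Hold the screen until the signal demonstrably needs your E2's cysteine. Truncated HUWE1 can make such smears, on thin evidence involving Leishmania proteins. The reason is unknown. The ligase might accept ubiquitin directly from E1, or active E2 might contaminate a stock.

Confirm a reducible E2 thioester without partner or ligase. Try fresh preparations and a compatible RING ligase, with and without the partner, checking monoubiquitination and free chains too. Screen only with a reaction in which the wild type gives product and its folded cysteine-to-alanine mutant gives none.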